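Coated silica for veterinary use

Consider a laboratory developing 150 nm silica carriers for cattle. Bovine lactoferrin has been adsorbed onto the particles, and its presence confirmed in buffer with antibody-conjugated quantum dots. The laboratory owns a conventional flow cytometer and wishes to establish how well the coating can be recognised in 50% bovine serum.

Titrate the probe in both buffer and lactoferrin-depleted 50% serum, read unwashed, and compare background-corrected plateaus. Buffer alone misleads, since serum can remove 80–95% of the signal despite depletion. That range rests on few proteins, so measure your own.

Because individual carriers scatter too faintly, use a fixed concentration high enough that many are illuminated together and scatter exceeds the blank.

Then vary the order. Full staining in buffer after serum exposure and washing demonstrates retained coating. Undiminished fluorescence from prestained, washed carriers in serum excludes quenching. Together, with free lactoferrin confirmed absent, these indicate obstructed binding.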